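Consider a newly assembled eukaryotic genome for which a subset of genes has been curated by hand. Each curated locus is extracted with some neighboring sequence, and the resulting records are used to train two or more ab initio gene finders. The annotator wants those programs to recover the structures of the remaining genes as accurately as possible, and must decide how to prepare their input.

Each record supplies two things. The gene teaches coding composition and splice signals, and its flanks teach intergenic background. Widening the record leaves the first unchanged, which makes the choice look harmless. Yet exons are called in competition with that background, and wider flanks may alter its composition or bring in unannotated coding DNA. This explanation remains untested.

Since programs build their models differently, one width need not suit them all. Moving from 250 to 1,000 bases can take about ten points off SNAP's exon scores, enough to undo a severalfold increase in training genes, while GlimmerHMM may benefit slightly. Those sizes rest on limited evidence, so width must be measured per program and genome.

To isolate it, hold the training genes fixed and export them with 250, 500 and 1,000 bases per side. Train every combination, and predict on chromosomes carrying separate tuning genes. Within those genes' coding spans, let C count exons matching at both boundaries, R reference exons and P predicted exons. Choose each program's width by sensitivity, C/R, and specificity, C/P. Confirm the order by resampling training genes, evaluate once on a reserved chromosome, and repeat whenever the training set grows.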